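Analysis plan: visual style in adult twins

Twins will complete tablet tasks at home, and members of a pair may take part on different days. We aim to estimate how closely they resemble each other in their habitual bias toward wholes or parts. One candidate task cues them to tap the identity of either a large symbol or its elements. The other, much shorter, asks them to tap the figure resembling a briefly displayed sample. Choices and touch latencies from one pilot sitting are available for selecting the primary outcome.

Use matching as the provisional primary outcome, even if its split-half correlation is lower. Cued bias typically retests around 0.3-0.4 despite good internal consistency, whereas undirected matching, including its latency score, may approach 0.7. A short task's split-half is too uncertain to cap that forecast, even when corrected.

Because matching evidence is limited, we will repeat the tablet pilot after a week. We will correct each split-half h to R = 2h/(1+h), estimate the stability of error-free scores as retest/√(R₁R₂), and bootstrap whole twin pairs. Retest performance will settle the choice.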